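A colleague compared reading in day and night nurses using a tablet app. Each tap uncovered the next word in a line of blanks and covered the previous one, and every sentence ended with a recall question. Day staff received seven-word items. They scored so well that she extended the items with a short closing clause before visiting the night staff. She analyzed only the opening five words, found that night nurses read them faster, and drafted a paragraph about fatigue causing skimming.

The draft would blame fatigue for a difference the sentences could have produced. In a moving window, extending a sentence can shorten times on its untouched words by roughly a quarter, despite making recall harder. Restricting analysis to the opening words offers no protection.

Test fresh day staff on the extended items, keeping trials and questions identical, and compare shifts at that length. The size of the length effect is uncertain, so do not simply subtract 25%. Randomizing day staff between versions would measure it on this app.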